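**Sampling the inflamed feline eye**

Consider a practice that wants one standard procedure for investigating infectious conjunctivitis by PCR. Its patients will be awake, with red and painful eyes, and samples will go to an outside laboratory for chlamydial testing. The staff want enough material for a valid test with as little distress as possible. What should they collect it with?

Start with a small flocked swab. Such swabs detect chlamydial infection in cats with conjunctivitis and are reportedly more comfortable. A cervical brush's stiffness is no assurance of a richer sample: on healthy conjunctiva under anaesthesia, Copan's FLOQSwab averages five to six times more feline DNA. That margin may not hold in awake, inflamed eyes, and better detection remains undemonstrated. To check yield, randomise the devices to opposite, similarly affected eyes, sample identically, and compare host-gene cycle thresholds within each cat. Make the swab standard unless the brush clearly yields more and is well tolerated.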